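A frozen water extract of a dried blood spot can hold more NAD+ after some weeks than it started with. Surviving enzymes probably make this metabolite from related ones, so a deficient patient could look normal. Adding solvent helps only if it's done before storage.

I also read that the fusion protein of respiratory syncytial virus flips irreversibly into another shape within days of refrigeration. Fixative can hold the original shape in fresh material but can't recover it. In both cases, protection has to arrive before the change does.

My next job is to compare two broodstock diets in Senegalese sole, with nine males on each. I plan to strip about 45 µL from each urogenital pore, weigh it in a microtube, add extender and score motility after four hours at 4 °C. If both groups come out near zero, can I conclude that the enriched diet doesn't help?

My extender is the protection, and it arrives after the weighing. Until then the sperm sit in nearly unavoidable urine, which probably sets them off early. Unlike those stored samples, mine suffer within minutes. Both groups could be dragged so low that a real benefit disappeared, so I couldn't dismiss the diet.

I'll put 180 µL of modified Leibovitz extender in the syringe first and draw each drop directly into it, urine included. I can get the yield by subtraction, then top up to four volumes of extender per volume of milt. I'll score promptly as well as at four hours, reporting how many samples still move and the motility among those.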